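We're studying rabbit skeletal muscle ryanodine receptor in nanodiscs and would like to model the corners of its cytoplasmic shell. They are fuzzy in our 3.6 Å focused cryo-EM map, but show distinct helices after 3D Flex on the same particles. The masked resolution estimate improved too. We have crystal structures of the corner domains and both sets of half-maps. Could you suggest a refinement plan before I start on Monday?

Compare the unmasked Fourier shell correlation curves of your two reconstructions before choosing a refinement target. The better masked estimate cannot settle the choice. 3D Flex applies one learned deformation model to both halves, and any noise it correlates in the solvent disappears from view under a tight mask.

Use unfiltered half-maps, and run each pair without a mask and with an identical tight mask. Look all the way to Nyquist for an unmasked shelf or upturn peculiar to Flex.

Should you find one, treat everything from its onset to finer resolution as unreliable. Estimate the corners' local resolution. If it is clearly coarser than the onset, low-pass the Flex map to that value and fit your crystal structures with distance restraints, ignoring side chains. The whole receptor should then be refined against the 3.6 Å map with reference restraints, and validated against that map. Report both curves and the map behind each domain.

Should the tail be clean, the improved map is usable to its local resolution, though some bias could remain undetected.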